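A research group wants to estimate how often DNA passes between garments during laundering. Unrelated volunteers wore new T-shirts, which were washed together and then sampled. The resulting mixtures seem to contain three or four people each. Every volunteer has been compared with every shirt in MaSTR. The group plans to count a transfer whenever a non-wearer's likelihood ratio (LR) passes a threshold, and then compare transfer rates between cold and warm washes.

Score transfers with the Overall LR, and calculate the rates under each plausible number of contributors.

1. Why is that the right input for a transfer rate?

A transfer means that a volunteer's DNA is somewhere in the mixture. Despite the label "sub-sub-source", Overall evaluates exactly that. It forms a product over loci for each of N positions, sums the products, and divides by N.

2. How could the "sub-source" value distort the temperature comparison?

That value is the Simple LR, which does not hold a volunteer to one position and runs higher. When a shirt is assigned an extra donor, expect absent volunteers to score above 1, whereas their Overall LRs should be lower than or close to 1. False transfers could inflate both rates, or create a difference if one wash group is overcounted more often.

3. What should be checked before fixing the threshold?

The size of the inflation is poorly established. Run known mixtures at, below and above their true counts against many simulated non-donors. No more than about 1/x of these should reach a threshold of x.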